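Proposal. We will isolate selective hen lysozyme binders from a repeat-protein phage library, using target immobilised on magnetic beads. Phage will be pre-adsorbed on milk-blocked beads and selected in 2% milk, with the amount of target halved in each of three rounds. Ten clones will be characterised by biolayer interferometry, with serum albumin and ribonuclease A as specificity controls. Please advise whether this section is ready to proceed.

Review. My concern is the gap between what the library is selected against and what the clones are tested against. The former is a complex mixture, whose closest match to the target never appears in the latter. Negative selection can leave binders to such a relative behind, and positive selection then amplifies them. Masking by other components might explain this, as might a conformational change on purification, but neither is proven.

The close match in milk is α-lactalbumin, a member of lysozyme's structural family. Your two controls address general stickiness and attraction to a basic protein. A clone directed at a surface conserved within the family should pass both, and your report would overstate its selectivity.

Please revise before starting. Pre-adsorption and soluble milk do not ensure that milk-protein binders are gone, and a lysozyme clone obtained this way can have essentially equal affinity for α-lactalbumin. There is too little evidence to say how common that is, but the check is cheap.

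Make purified bovine α-lactalbumin the principal control, replacing ribonuclease A if sensors are short, and specify its calcium state. Add a phage ELISA on target and milk alone after each round, as high background would give further reason to suspect cross-reaction. Measure homologue and target in one orientation, at twofold intervals from about 0.08 to 10 µM, with the parent scaffold alongside. Finally, make Kd(homologue)/Kd(target) an acceptance criterion, and reject clones for which it is close to one.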